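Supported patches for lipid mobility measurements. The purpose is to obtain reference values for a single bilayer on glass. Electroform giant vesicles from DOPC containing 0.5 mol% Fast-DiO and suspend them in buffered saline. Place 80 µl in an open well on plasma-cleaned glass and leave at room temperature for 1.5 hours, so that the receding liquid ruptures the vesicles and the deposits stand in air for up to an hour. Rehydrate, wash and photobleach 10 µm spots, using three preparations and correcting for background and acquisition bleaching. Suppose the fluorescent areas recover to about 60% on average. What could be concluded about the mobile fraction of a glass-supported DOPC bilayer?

A recovery plateau measures the mobile fraction only if the bleached spot lies in a continuous bilayer connected to a large reservoir of unbleached dye. Both conditions need examining here.

The main difficulty is air exposure. A DOPC bilayer is held together by the hydrophobic effect and rests on a thin film of water. A receding air-water interface readily peels it from glass, and drying rearranges what remains into fragments, stacks and aggregates among salt crystals. There is no deliberate protection here, and even seconds in air can cause such damage, so up to an hour is ample. Rehydration leaves fluorescent lipid but does not reliably restore a single continuous bilayer. Dye in disconnected pieces then appears immobile even though it diffuses freely within each piece. This could easily explain the whole shortfall from the near-complete recovery expected of fluid DOPC.

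Patch size could also contribute. Bleaching a 10 µm spot in an isolated 16 µm patch removes about 40% of its dye, giving roughly 60% recovery even with fully mobile lipid. In a 50 µm patch the loss is only 4%. Background and acquisition corrections do not remove this effect, although normalising to whole-patch fluorescence does.

The 60% therefore describes dried and rehydrated deposits, and cannot serve as the mobile fraction of a supported DOPC bilayer, which should be roughly 90–100%. Reference values require rupturing the vesicles under buffer, with a few millimolar calcium if needed, washing without ever exposing the surface, and bleaching uniform single-bilayer patches with whole-patch normalisation.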